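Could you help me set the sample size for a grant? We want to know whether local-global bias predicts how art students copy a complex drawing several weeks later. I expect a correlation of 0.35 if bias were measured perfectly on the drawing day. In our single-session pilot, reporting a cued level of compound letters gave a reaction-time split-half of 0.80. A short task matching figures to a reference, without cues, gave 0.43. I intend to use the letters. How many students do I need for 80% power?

Settle the predictor first, because it could change recruitment about threefold. Your letters' high split-half says little about bias weeks later. Cued tasks typically retest at 0.3-0.4, probably because temporary states affect the whole session, and extra trials will not cure that.

1. **Provisionally choose matching.** Expect retest around 0.6-0.7. Your 0.43 comes from too few trials to impose a ceiling, even once corrected. Evidence for matching reaction time is slim and may not transfer to your design, so pilot it.

2. **Build and score it.** Show references briefly, interleaving about 32 free-choice and 32 single-match trials. Average the choices, coding global +1 and local −1. For single matches, take median correct local minus global reaction time. Skip accuracy differences and free-choice times, which repeat poorly at this length.

3. **Screen the letter data.** Accuracy below 0.6 in any level-by-congruence cell may mean someone answered the wrong level.

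4. **Check convergence now.** Matching speed bias should correlate strongly with preference, but may be unrelated to letter bias. Your proposal should not treat the tasks as substitutes.

5. **Run both tasks twice at your planned interval.** Convert each split-half h to reliability R = 2h/(1+h), then calculate stability = retest/√(R₁ × R₂). Bootstrap participants throughout. If matching retests at or above its low split-half, add trials.

6. **Calculate recruitment.** Assuming earlier bias relates to drawing only through bias on the day, the observable correlation is r = 0.35 × stability × √R. For 80% power at two-sided 0.05, N ≈ (2.8/atanh(r))² + 3.

Ignoring drift, the letters would seem to need about 70 students. With stability of 0.4, r falls to about 0.13 and you need roughly 450. If matching proves to have stability of 0.85 and reliability of 0.7, about 125 would do. Replace these planning assumptions with your two-session estimates, and budget toward the cautious end of their intervals.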